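In SHAPE-MaP of mRNA probed in living Arabidopsis seedlings with NAI and read with TGIRT-III, the mutation rate rises less at adenine than at cytosine, guanine or uracil. The evidence for this is limited, and the size of the gap isn't established. Adenine is usually among the strongest responders in SHAPE, so it is tempting to read a quiet adenine as paired, and a quiet adenine-rich region as structured. With this reagent and enzyme, weak adenine signal alone does not justify either conclusion.

The cause is unknown. NAI may modify adenine less readily under these conditions, or the enzyme may record adenine adducts as mutations less often. Alternatively, adenines may really be more often paired or shielded by protein. The first two would be assay biases, and the last a real signal that a correction could erase, so check before adjusting anything.

1. Keep well-covered positions. A threshold of 1,000 reads works.
2. Before normalizing, plot cumulative mutation rates for each base in treated and solvent-control samples, for each condition. If adenine rises as much as the other bases, it needs no special handling.
3. If it lags, compare the bases at positions known to be unpaired and accessible, for example in ribosomal RNA. Weak adenine signal there points to the assay, but doesn't separate reagent from enzyme. Normal signal there points to real pairing or protection elsewhere.
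4. If the assay is implicated, first try normalizing each base separately, provided that adenine still distinguishes paired from unpaired sites. If it doesn't, try omitting its folding constraints. Keep either change only if it improves agreement with a known structure.

Drawing conclusions from regions instead of single nucleotides is a workable way to analyze such data. You can compare 50-nucleotide windows, or smooth position-matched log2 reactivity ratios between conditions over 10 nucleotides. Averaging does not remove the effect of base composition, so repeat comparisons between regions with adenines excluded.

The pattern holds in seedlings with or without immune stimulation, using 100 mM NAI for 20 minutes and first-strand buffer with betaine. It isn't established whether it extends to other organisms, other SHAPE reagents or other reverse transcriptases, so make the per-base plot in those cases too. Whether it distorts structure models is also open.

With NAI and TGIRT-III, be prepared for adenine to respond least. Count its low reactivity as evidence of pairing only once you have seen that unpaired adenines respond in your own data.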